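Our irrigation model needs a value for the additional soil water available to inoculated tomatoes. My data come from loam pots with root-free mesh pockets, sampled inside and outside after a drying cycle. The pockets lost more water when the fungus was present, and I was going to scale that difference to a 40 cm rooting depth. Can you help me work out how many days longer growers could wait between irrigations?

Check that difference before scaling it. Mesh can obstruct flow in drying loam, so hyphae may just recover water that field tomatoes would get anyway.

Dry saturated, fungus-free cores from above, with and without mesh, logging tensiometers above and below its position. Using a retention curve, match each pot's outside moisture to the upper reading and predict pocket moisture from the lower.

If controls fit the mesh prediction, use only depletion beyond the no-mesh prediction. Multiply that volumetric fraction by rooting depth and divide by daily water use for a tentative delay. Without such depletion, these data justify no delay.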